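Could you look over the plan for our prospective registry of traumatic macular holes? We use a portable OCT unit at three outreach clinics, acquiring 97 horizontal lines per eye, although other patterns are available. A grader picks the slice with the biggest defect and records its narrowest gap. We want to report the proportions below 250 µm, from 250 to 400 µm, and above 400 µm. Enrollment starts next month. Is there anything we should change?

Add about 24 radial sections centered on each hole, and classify by the narrowest gap in the widest meridian. An oval hole's long axis usually runs off horizontal, so your current plan would push borderline eyes into smaller groups, however closely you space the lines. Sparse rasters lose around 50 µm, and yours probably loses less. That figure is not established for your device or for traumatic holes, so keep both scans and calculate your mean radial-minus-horizontal difference. Where only the raster succeeds, flag readings just below either boundary as possibly larger.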